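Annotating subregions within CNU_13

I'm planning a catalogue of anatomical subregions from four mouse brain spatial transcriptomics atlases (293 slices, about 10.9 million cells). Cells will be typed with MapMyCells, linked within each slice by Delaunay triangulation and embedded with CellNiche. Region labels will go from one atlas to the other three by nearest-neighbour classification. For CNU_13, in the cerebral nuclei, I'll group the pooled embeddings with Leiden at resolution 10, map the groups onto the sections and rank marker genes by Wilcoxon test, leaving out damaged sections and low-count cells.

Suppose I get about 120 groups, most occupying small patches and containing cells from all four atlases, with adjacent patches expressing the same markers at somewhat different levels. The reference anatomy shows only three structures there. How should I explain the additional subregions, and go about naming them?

Before explaining the extra groups, consider what Leiden would return if there were only three structures with smooth gradients inside them. Resolution 10 strongly favours small communities and could readily cut that continuum into a hundred or more pieces. Because CellNiche gives neighbouring cells similar embeddings, those pieces would map to tidy patches. Adjacent patches sharing markers at slightly different levels are just what this would produce.

The apparent confirmations are weak. Clustering pooled embeddings cuts a shared gradient at the same places in every atlas, so contributions from all four show mixing without independently reproducing any boundary. Wilcoxon tests will also find differences between arbitrary segments of a gradient, especially with so many cells and groups derived from the same expression data.

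I would therefore read most of the 120 as subdivisions of continuous variation within the three known structures, and would not name them as anatomical subregions. Some real compartments may be among them, since reference anatomy can miss molecular boundaries. To find those, sweep the resolution from about 0.1 to 10, cluster each atlas separately without transferred subregion labels, and look for borders that recur at the same anatomical position. Then plot expression and cell composition across each border, looking for a step or a distinct population. Merge groups that fail, and describe them as gradients along anatomical axes. Name only the survivors, by parent structure, position and marker, keeping numerical identifiers until then.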